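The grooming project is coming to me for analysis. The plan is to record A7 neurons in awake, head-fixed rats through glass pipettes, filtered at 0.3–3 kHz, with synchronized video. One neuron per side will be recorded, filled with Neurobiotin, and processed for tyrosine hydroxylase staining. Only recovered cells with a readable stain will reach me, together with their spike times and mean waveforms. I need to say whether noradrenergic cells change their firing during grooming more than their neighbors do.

My first job is to form the two groups, so I should think about whether spike shape comes into it. In rat A7, choosing cells by waveform goes wrong in two ways. Putative noradrenergic spikes overlap ordinary ones in width, and most have no notch after the peak. When identity has to be inferred, I would flag candidates by their late trough, dividing trough time by the duration of the first phase, and then require a location among stained neurons.

But each of my cells will be filled and stained itself. Tyrosine hydroxylase is an enzyme needed to make noradrenaline, and finding it in the recorded A7 cell answers the question directly. No waveform measurement would make me change that answer, so the ordinary analysis applies.

1. I will match each recording to its filled cell by animal and side. With one cell per side, the match is unambiguous.
2. I will put enzyme-positive cells in the noradrenergic group and negative cells in the comparison group. A positive cell stays in even if its spike is narrow, and a negative cell stays out however slowly it fires.
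3. I will score grooming and quiet waking from the video with the spike trains hidden.
4. For each cell, I will divide the spike count in each behavior by the time spent in that behavior.
5. I will subtract the quiet rate from the grooming rate, giving one change per cell, and plot those changes beside the baseline rates.
6. I will estimate the difference between groups with a confidence interval, allowing for cells that come from the same rat.

If the report needs a description of spike width, I can give it in milliseconds, since the groups will already be defined. I will group the cells by their stain and get on with the rate comparison.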